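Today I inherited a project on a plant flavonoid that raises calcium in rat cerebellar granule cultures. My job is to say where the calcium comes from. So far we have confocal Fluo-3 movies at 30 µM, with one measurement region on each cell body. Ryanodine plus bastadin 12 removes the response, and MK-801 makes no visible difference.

I can conclude only that the somatic rise needs stores. Considerable NMDA receptor entry could be happening outside those regions, most likely in neurites, without altering either result.

I will rerun the blockers at concentrations below and above 30 µM, extracting separate traces for processes, cell bodies and the field's entire cellular area. Since imaging neurites is an unproven way to exclude entry, I will also count ⁴⁵Ca uptake after ten minutes. If MK-801 lowers it after I subtract each condition's flavonoid-free control, NMDA receptors are involved, whatever the somata show.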